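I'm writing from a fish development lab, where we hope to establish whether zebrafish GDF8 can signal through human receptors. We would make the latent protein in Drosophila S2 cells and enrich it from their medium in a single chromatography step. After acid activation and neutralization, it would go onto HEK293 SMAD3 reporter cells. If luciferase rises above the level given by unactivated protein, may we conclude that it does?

First you need to know what S2 medium does without the fish protein. In the HEK293T system, partially purified serum-free medium from empty-vector cells turns on these reporters once it has been acidified. I can't say that insect cultures behave alike, but if so, you could see your predicted rise with an inactive ligand.

Prepare an empty-vector S2 mock, collecting the same volumes and column fractions. Take mock and buffer to pH 2.5 with HCl, wait an hour and neutralize with NaOH. Compare them with untreated mock at your intended dilution after 18–24 hours on the reporters.

Should the buffer give a signal, exchange it or adjust the neutralization, then start again. Should only the treated mock do so, assay it and the activated fish protein with and without 100 nM GASP1, a selective inhibitor of GDF8 and GDF11. Check that it silences a comparable dose of pure mature ligand, ideally the zebrafish form.

Make your claim if the sample responds and the controls are silent or far too weak to explain it. Otherwise, try activation with the protease TLL2, alongside mock, GASP1 and no-TLL2 wells.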